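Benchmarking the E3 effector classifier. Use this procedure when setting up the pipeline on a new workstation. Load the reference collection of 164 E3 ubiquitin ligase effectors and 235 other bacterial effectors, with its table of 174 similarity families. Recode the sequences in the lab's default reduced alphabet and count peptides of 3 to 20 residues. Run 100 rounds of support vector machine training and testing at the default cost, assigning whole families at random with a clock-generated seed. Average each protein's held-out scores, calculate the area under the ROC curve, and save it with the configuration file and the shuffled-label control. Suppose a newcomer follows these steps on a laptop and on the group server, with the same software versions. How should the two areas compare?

The sequences, family table, alphabet, peptide counts and cost setting are identical on both machines. With matching software versions, any differences in floating-point arithmetic are too small to affect the ranking of proteins appreciably.

The one input that does change is the seed. Because it comes from the clock, each run draws a different set of 100 family assignments, so each protein is scored by a different collection of models. A single split can give a noticeably different area from the next, especially when a large family moves between training and testing. However, each protein is held out many times, typically a few dozen depending on the test fraction, and its scores are averaged before the area is calculated. Averaging a few dozen scores cuts the random scatter roughly fivefold, and the remaining shifts mostly swap proteins that already had similar ranks. The shuffled-label control will usually vary more between runs, since it also depends on the particular shuffle, but it should stay in the region of 0.5.

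The laptop and server should therefore give nearly the same area, without matching to the last digit. As a rough guide, expect agreement within about 0.01 to 0.02, much as for two runs on one machine, with neither computer consistently higher. Agreement at that level means the new installation has reproduced the benchmark.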